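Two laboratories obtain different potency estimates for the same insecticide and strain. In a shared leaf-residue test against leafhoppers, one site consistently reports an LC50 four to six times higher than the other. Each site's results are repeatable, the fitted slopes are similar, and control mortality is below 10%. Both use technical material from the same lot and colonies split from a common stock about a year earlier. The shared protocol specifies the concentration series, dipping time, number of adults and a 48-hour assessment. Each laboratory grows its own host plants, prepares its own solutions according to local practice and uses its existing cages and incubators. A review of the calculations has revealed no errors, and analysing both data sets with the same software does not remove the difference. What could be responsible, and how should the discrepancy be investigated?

The likeliest cause is solution preparation. Technical material often dissolves poorly in water, so local differences in solvent, wetter and mixing can change the leaf deposit severalfold. Even a fully dissolved lipophilic compound can look much weaker without a wetter, probably because it spreads and transfers poorly on waxy surfaces. Similar slopes fit such a proportional difference in dose, although they do not prove it.

Next come host plants, whose variety, age and wax affect retention and feeding, followed by temperature and cage design, especially untreated surfaces where adults can rest. Colony divergence is also possible after a year, through selection, drift or contamination.

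First compare detailed bench recipes. Then have each site test both preparation methods side by side on its own plants and insects, with matching blanks, on three separate days. If the site with the higher LC50 uses no wetter, also test its recipe with 0.01% Tween-80 in every dose and blank, as the effect may vary with compound and species. Exchange concentrated stocks as well, to expose weighing or purity errors. If the LC50 follows the recipe or stock, standardise it. Residue analysis of dipped leaves, if available, will show directly whether deposits differ.

If the gap persists, test both colonies at one site. A difference that follows the colony calls for restocking from one source. Otherwise, swap plants and then cages, logging temperature inside them, and score the same insects independently to compare how moribund adults are counted.

Write whichever factor matters into the protocol. Until then, compare results as ratios to a shared reference strain tested at each site.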